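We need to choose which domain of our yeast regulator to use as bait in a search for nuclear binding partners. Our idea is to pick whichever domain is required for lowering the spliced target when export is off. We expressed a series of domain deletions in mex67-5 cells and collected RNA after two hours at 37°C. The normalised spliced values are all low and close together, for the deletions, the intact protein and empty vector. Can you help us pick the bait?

Normally you would rank the deletions against empty vector, but your export block may have let the nuclear exosome deplete the target everywhere, concealing which domain matters. Postpone choosing. Repeat in mex67-5 rrp6Δ, using a vector time course to find the earliest harvest with old mRNA largely cleared and spliced RNA still plentiful. Score 1 − construct/vector, and choose a domain whose removal weakens repression. This rescue has a mixed record across labs, so first confirm that rrp6Δ lifts your control signal and that the intact protein reduces it.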